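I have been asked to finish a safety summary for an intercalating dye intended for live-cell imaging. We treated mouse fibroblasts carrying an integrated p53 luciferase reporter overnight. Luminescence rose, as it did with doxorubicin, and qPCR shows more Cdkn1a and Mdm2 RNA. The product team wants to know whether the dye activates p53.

My two readouts could mislead me together. Intercalators that destabilize nucleosomes, doxorubicin included, can activate integrated reporters without p53, and at least one induces endogenous targets that way. I'll repeat both assays in matched wild-type and p53-knockout fibroblasts, comparing each with its own vehicle. Etoposide, which damages DNA without evicting histones, should activate only the wild-type reporter. If knockout abolishes the dye's response, it depends on p53. Any surviving induction is p53-independent. The evidence comes from a few human lines and labs disagree, so I must check our mouse cells before claiming either.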